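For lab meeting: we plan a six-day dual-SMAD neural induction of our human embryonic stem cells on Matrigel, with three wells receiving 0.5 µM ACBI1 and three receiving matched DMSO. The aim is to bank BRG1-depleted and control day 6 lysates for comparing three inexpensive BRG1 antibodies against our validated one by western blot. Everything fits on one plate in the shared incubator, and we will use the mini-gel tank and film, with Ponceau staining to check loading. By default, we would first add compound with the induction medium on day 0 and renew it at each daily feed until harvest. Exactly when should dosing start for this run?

Your start time should follow from what the blot needs, which is two plentiful, similar lysates that differ sharply in BRG1. Dosing from day 0 delivers that only if the cells tolerate six days without BRG1 while growing and differentiating much as the controls do.

That is doubtful. BRG1 supports both human stem cell maintenance and neural specification, so removing it as induction begins could slow growth, cause detachment or divert cells to another fate. You could reach day 6 with little protein, drawn disproportionately from survivors that degraded BRG1 poorly. A change in fate could also remove an unrelated protein that a cheap antibody recognizes, making a nonspecific band look specific. Ponceau would show unequal loading but could not correct for different cell populations.

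Long exposure buys you nothing in return, because you are not studying BRG1's role in induction. ACBI1 degrades existing protein within hours in commonly used lines, so a day at 0.5 µM should be ample. I am extrapolating those kinetics to your cells, but your validated antibody will reveal any residual BRG1 in the same lysates. By day 5, neural induction is also well advanced, leaving much less opportunity for the cultures to diverge.

ACBI1 also degrades BRM and PBRM1, so a disappearing band cannot by itself exclude cross-reaction with the similarly sized BRM. That limits what you can claim about specificity under any schedule and does not affect the timing.

Induce all six wells identically, then start 0.5 µM ACBI1 or matched DMSO at the day 5 feed, 24 hours before harvest. Starting on day 0 carries a real and unnecessary risk of sparse, poorly matched lysates.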